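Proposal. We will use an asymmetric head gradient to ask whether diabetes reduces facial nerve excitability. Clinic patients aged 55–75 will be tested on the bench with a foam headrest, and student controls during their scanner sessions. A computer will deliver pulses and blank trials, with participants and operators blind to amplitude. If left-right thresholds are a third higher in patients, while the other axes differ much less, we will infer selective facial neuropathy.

Review. Suggestion is the usual objection to sensation reports, and the blinding and blank trials answer it. However, the groups differ in apparatus and age as well as diagnosis. When one measurement is more sensitive than its companions to such differences, they can produce what looks like a selective biological effect.

The patients are older, and without imaging their heads will probably lie farther out. Both would raise their left-right thresholds preferentially, so the proposed result could appear with no neuropathy at all.

Even without disease, this face-stimulating axis can give much lower thresholds in the scanner than on the bench or in simulation, while the others stay closer. Its dependence on age is the strongest of the three, and one centimeter of footward displacement adds about 20 mT/m in the coil for which there is evidence.

Test both groups in the scanner, in the same RF coil, with controls matched to the patients' ages. Measure each glabella's offset on localizers, and repeat 2 and 4 cm footward to obtain a position slope. Compare the groups at matched age and offset, then divide any remaining gap by that slope to see whether a plausible displacement could explain it.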